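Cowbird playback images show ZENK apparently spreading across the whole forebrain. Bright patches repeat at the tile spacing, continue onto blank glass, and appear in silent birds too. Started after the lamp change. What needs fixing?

Your illumination and shading correction need fixing. A pattern that repeats with the tiles and continues onto blank glass comes from the imaging, so the sections shouldn't need restaining.

Take one image of a clean, blank area with shading correction off, then another with it on. For fluorescence, use a uniform fluorescent plastic slide. A strong or off-center hotspot in the raw image points to alignment, while a pattern that appears or worsens with correction points to an outdated reference. You may have both, so work in this order.

1. Reseat and align the lamp. Let it cool, check that it is the right type, then center and focus it according to the manual. Make sure any light guide is fully inserted. For brightfield, reset Köhler illumination.
2. Record a new flat-field reference, since the old one describes the old lamp. Warm up an arc or halogen lamp for 20 to 30 minutes, then take the median of 10 to 20 different blank fields at about half to two thirds of saturation. Do this for each objective and channel, and collect a dark frame.
3. Reset and lock exposure, gain and white balance, because the new lamp is probably brighter. Use 10 to 15 percent tile overlap.
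4. Rescan one playback bird and one silent bird. Blank glass should be even to within a few percent, and real ZENK should appear as nuclei that move with the tissue, typically abundant in NCM and CMM after playback and scarce in Field L2.

If the raw field stays badly uneven, have the collector lens and light guide checked. If the slides have faded, BaSiC in Fiji can estimate a correction from your original unstitched tiles, although it cannot recover saturated pixels.

Redo any counts made since the lamp change, ideally scanning all groups together so that lamp differences cannot pass for a playback effect.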